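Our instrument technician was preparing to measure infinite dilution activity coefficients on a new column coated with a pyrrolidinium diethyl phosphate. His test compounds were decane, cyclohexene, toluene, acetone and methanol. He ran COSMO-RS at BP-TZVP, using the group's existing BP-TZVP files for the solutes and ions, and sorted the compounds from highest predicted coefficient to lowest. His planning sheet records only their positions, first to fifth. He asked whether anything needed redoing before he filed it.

Changing the COSMO-RS level can shift activity coefficients in diethyl phosphate liquids by an order of magnitude while barely disturbing the order of diverse solutes. The shift matters whenever someone uses the values themselves. For hydrocarbons, the low-cost BP-SVP-AM1 is generally nearest to experiment but too low, BP-TZVP is lower again, and BP-TZVPD-FINE overshoots alkanes around ten times. For alcohols, ketones and ethers, FINE does best. A numerical table would therefore call for comparing all three with measurements, family by family.

This sheet holds only positions, and the five compounds range from an alkane to an alcohol. Any of the levels is adequate for that job. His files also match his parametrization, and converting to the ion-pair basis would halve every value without moving any compound up or down.

He can file the sheet as it stands, with no further calculations. Reports from different groups do not all agree, so he should confirm the order when his own coefficients come off the column. Agreement will support the ranking alone and will leave the absolute predictions untested.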